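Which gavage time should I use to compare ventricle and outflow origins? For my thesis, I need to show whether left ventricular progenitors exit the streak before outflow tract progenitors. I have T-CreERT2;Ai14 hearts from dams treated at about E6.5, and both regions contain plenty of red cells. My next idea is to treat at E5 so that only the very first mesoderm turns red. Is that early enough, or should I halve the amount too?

Neither change is known to isolate the first mesoderm. Treating at E5 pairs leftover drug with the weak Cre expression of the early streak, so you will get scattered cells of uncertain timing. Your present dose lasts at least a day, into the stages when T is stronger and outflow progenitors are leaving. It can therefore cover outflow myocardium some three times better than ventricle.

Move in the other direction, and ask which region you miss first as treatment gets later. Cre reaches nuclei within two hours, making the start of labelling a much sharper boundary than its end.

Use two-hour matings, counted as E0, and keep the dose near 0.08 mg/g. Treat separate dams at your current time, E7 plus 7 hours and E7 plus 11 hours. These are provisional timings, so check morphology in parallel litters. At E12.5, divide reporter-positive myocardial area by total myocardial area in each region of each heart. If the left ventricle goes dark while the outflow tract stays red, its progenitors exited earlier.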